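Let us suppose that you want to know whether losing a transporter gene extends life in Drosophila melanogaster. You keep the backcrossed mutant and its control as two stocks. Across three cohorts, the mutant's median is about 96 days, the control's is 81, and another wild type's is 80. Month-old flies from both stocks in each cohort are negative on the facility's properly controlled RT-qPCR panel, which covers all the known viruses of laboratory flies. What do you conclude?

If you hurried to dismiss this as a sick control, you would throw away a sound result. I can see why you might be tempted. When stocks live apart, an unnoticed infection can shorten the control's life, and the mutant then looks long-lived through any number of repeats. The likely culprit is Nora virus, though other microbes may be involved. A positive test in either stock, or a control that died unusually young, would send us off to bleach embryos of both and measure again.

Now look at what you have. That panel includes Nora virus, and both stocks are negative. The flies were over three weeks old, so you weren't relying on the low titres of routine stocks. And your control reaches 81 days, comfortably within the healthy 70 to 90, with another wild type right beside it. There is no lost lifespan for an infection to explain.

So analyse the survival curves as you normally would. Conclude that the mutant line lives longer, and go on to rescue or an independent allele to tie that to the gene.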